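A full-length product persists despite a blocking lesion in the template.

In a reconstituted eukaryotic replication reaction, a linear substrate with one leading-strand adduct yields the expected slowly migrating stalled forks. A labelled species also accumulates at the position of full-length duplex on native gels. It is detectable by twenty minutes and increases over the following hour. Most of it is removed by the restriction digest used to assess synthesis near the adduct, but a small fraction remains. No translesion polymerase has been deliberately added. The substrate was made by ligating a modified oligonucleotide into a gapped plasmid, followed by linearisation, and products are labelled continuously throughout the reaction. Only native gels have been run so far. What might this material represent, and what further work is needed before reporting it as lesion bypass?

Most of it is probably the normal daughter made on the undamaged strand, released when the helicase uncouples and unwinds to the end. The resistant fraction is probably its sister, left single-stranded beyond the adduct, with or without downstream repriming. It may also include lagging-strand daughters, which can resist a cut just past the lesion. None of these requires bypass.

Lesion-free template and repair labelling of nicked substrate could also give cuttable product, while incomplete digestion or an adduct within the site could explain resistance. I would check in this order:

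1. Run both fractions on alkaline gels, or use a native/alkaline two-dimensional gel. A stall-length strand indicates uncoupling, and an additional downstream strand suggests repriming. Omit ligase so that joined Okazaki fragments cannot mimic bypass. Okazaki fragments in the resistant fraction reveal lagging-strand daughters. To remove those, try additional cuts out to roughly 85 nt downstream, accepting that shorter gaps will be lost too.
2. Omit helicase or origin firing to reveal repair labelling, and use a pulse-chase to see whether stalled strands are extended.
3. Measure the lesion-free fraction with a lesion-specific nuclease or blocked restriction site, repurifying if it could explain the signal. Check digestion using a duplex spike and a synthetic duplex containing the adduct.
4. Excise a short fragment spanning the adduct and analyse it on a urea gel with strand-specific detection.

Report bypass only if continuous nascent leading strands cross the adduct, depend on replication and clearly exceed the lesion-free fraction. Replicative polymerases can cross some adducts, so it remains possible.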